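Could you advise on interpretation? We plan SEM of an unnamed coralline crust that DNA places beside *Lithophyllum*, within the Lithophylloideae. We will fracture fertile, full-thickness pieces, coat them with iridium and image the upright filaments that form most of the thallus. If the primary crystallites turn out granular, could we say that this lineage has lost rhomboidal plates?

You would be inferring loss throughout an organism from a search of one part. A character that is obscured locally gives the same picture as one that is never made.

Your upright filaments are perithallus. In *Lithophyllum* itself, that tissue can look granular while the hypothallus bears regular plates, possibly because of mineral alteration. You might thus announce an evolutionary change that is only a tissue difference. For your alga this is a suspicion, particularly as other labs' results are mixed.

To check, find the hypothallus, either against the substrate or growing over a buried conceptacle. Examine the outermost wall between its filaments in several cells, looking for face-on rhomboids about 0.3–0.4 µm wide, and do the same in a sequenced *Lithophyllum*. Plates in your crust would rule out loss. Consider the claim only if its hypothallus is granular while the reference hypothallus shows clear plates.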